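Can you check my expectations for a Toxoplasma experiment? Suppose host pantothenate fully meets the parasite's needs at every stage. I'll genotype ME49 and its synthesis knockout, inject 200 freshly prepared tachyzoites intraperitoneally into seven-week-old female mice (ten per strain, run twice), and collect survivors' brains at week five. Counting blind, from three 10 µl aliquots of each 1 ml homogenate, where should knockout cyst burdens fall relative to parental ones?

If host pantothenate covers every stage, synthesis is dispensable and knockout burdens should match parental ones. Sampling only survivors could distort that comparison if one strain killed more of its heavily infected mice, but your premise gives no reason for virulence to differ, and dose, age and sex are matched. Counting 3% of each brain adds noise: a burden of 1,000 cysts gives about 30 counted, with roughly 20% sampling error. That favours neither strain and is usually smaller than the variation between mice. Expect widely scattered but overlapping burdens in both runs, with a knockout-to-parental ratio near one.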